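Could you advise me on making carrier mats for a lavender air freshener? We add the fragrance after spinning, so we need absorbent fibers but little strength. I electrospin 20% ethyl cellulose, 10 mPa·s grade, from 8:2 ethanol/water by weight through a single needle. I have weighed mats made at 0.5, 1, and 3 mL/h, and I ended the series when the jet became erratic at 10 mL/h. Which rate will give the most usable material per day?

The customary method is to raise the feed until the jet falters and then back off. With this solution, that can cost you about a hundredfold in output, because a second stable range lies at 100–150 mL/h. Slow feeding lets the tip dry and clog. Rapid feeding probably prevents this, and ethanol escaping in flight may precipitate the polymer early enough for it to land as fibers.

Here is the plan I would follow.

1. Put the rig in a fume hood and ground the collector, since you will release plenty of ethanol. Confirm that the pump handles the back pressure, which may stall it beyond 150 mL/h.
2. Aim a 22 G needle downward, using 15 kV and a 20 cm gap, near 25 °C and 40% humidity. You need no sheath liquid.
3. Test 1, 10, 30, 60, 100, and 150 mL/h, finishing the series however poor the middle looks. At the highest rates, expect the cone to retreat inside the needle while the jet steadies. Leave it running.
4. Collect for ten minutes per setting, vacuum-dry, and weigh. Divide the dry mass by the polymer delivered, which is feed rate times collection time times polymer mass per solution volume. Allow for losing about a fifth to the walls at the top rate.
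5. Examine beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see inside. The fast samples should be porous, free of beads, and more even than the slow ones.
6. Adopt the highest rate that repeatedly produces a steady jet and separate, unbeaded fibers.

Expect fragile mats with fibers several micrometers wide, which should suit a supported insert. This window is known from just one formulation and apparatus, so screen again if you ever mix the fragrance into the spinning solution.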